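Skimming, I would have taken opposing CD4 and CD8 T cell estimates for real tumour biology. But software that infers cell abundance from bulk expression must apportion the signal these similar cells share, and a few extreme genes can tip it toward one, depressing the other. My general note is that shares of one total cannot vary independently.

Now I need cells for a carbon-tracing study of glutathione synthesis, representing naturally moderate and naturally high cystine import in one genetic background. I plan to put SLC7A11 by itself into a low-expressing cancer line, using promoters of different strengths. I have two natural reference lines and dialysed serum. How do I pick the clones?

The total being divided here is SLC3A2, which takes SLC7A11 and other transporters to the surface. Only the logic carries over, since a physical shortage cannot be repaired by refitting data. With residents holding their share, a clone that looks high on a blot could be functionally moderate, and I would assign its fluxes to the wrong class.

Engineered SLC7A11 tends to buy less uptake per unit of protein than endogenous SLC7A11, even at modest levels, probably because of this sharing. I will therefore assay [14C]cystine uptake in unstressed clones, parent and references together, and express background-corrected counts per cell as fold over parent. Each clone gets its label from that number, and I expect both chosen clones to outdo their references on the blot.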